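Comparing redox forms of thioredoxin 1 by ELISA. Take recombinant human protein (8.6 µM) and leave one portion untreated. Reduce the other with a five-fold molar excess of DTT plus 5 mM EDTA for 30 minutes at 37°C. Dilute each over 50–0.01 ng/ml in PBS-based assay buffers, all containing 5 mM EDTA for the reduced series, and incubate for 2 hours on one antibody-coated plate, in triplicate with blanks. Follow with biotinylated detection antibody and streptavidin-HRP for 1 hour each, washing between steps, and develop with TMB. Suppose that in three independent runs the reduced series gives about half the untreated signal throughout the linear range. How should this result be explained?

The antibody pair detects reduced thioredoxin 1 about half as well as the untreated, presumably partly oxidised, protein. Reduction probably alters epitopes or breaks up disulfide-linked oligomers that bind more detection antibody, although these data do not distinguish the two.

Only the reduced series contains EDTA, so could the chelator be responsible? It would have to disrupt antibody binding or inactivate the peroxidase. Antibody binding rarely needs metal ions, and biotin–streptavidin binding needs none. HRP holds its iron in haem and its structural calcium tightly, so an hour in 5 mM EDTA near neutral pH is very unlikely to halve its activity, and free EDTA is washed away before TMB is added. Its role here is to slow metal-catalysed reoxidation.

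DTT carryover is negligible too. The stock is roughly 100 µg/ml protein with 43 µM DTT, leaving about 20 nM DTT at the top standard, far too little to damage the antibodies.

Record the assay as sensitive to redox state: reduced protein read against an untreated standard will be underestimated roughly twofold.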